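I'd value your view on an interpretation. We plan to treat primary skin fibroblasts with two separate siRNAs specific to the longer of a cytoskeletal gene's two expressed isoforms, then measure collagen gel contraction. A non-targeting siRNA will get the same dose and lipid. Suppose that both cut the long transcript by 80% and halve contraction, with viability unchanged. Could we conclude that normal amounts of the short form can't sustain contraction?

Transfection toxicity comes to mind first, but your matched control and unchanged viability would answer that.

Your conclusion, though, treats "not targeted" as "not changed". Where two products are under connected control, disturbing either may shift both.

Here "normal amounts" is the untested part. In mammary epithelium, siRNAs against one isoform often move another reproducibly, up or down according to the siRNA, and usually more modestly than the target. Nobody has established why, and I can only suspect it in fibroblasts. If short also fell, you might mistake a shortage of total protein for a special function of long.

Before concluding, quantify long, short and a common exon for each siRNA across three transfections. Add two more siRNAs, since a pair can agree misleadingly, and a short-form knockdown for comparison. Make your claim only if contraction still fails where short is measured at or above control.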